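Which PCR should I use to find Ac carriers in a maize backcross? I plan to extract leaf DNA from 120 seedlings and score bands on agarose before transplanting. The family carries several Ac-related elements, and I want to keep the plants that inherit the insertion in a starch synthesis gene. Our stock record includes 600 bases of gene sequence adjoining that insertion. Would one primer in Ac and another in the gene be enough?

Ordinary PCR with two specific primers is the standard choice, and its weakness is that it cannot find an insertion whose neighboring DNA is unknown. That matters when you are hunting for new Ac positions, because you have nothing from which to design the second primer. For that job, you would run linear cycles from a tailed Ac primer, allow a degenerate primer ending in a palindrome to bind for a few cooler cycles, and reamplify from their shared tail. This gives real junctions in maize without nesting or ligation.

Your stock record already supplies the flank, though, and you only want to detect that one insertion. Your proposed pair is the right assay.

Point one primer outward from the appropriate Ac end and the other toward it from unique gene sequence, a few hundred bases away. The other elements lack that neighboring site. Include a known carrier, a noncarrier and a water blank, then transplant the seedlings that give the band of the predicted size.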